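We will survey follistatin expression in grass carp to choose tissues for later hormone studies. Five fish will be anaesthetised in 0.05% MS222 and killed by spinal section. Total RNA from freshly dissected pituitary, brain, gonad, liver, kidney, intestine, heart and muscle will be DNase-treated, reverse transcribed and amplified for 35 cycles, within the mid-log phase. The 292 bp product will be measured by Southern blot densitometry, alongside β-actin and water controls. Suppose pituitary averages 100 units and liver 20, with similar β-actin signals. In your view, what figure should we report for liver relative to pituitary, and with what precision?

During the logarithmic phase of PCR, the amount of product is roughly proportional to the amount of starting cDNA. The same primers amplify the same 292 bp sequence in every tissue, so efficiency should be similar, and band densities within the blot's linear range can be compared as a ratio. DNase treatment and water controls guard against false signal, while β-actin provides a check on input.

The point that most needs considering is the cycle number, because 35 cycles can take an abundant target to plateau. That would hold down the pituitary signal and make liver look closer to it than it is. Here, however, 35 cycles falls within the mid-log phase, so the proportionality holds. With similar β-actin signals, normalisation will hardly move the ratio.

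Report liver as about 20% of pituitary, or roughly fivefold lower, for equal amounts of total RNA. One significant figure is appropriate, since RT-PCR with densitometry is semi-quantitative and small differences in efficiency accumulate over the cycles. The two averages alone cannot supply an error bar. To get one, divide each follistatin signal by its β-actin signal, express liver as a percentage of pituitary within each fish, and give the mean and standard deviation for the five fish.

That precision is ample for choosing tissues. Pituitary is the stronger candidate for the hormone studies, and liver has lower but clearly measurable expression.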